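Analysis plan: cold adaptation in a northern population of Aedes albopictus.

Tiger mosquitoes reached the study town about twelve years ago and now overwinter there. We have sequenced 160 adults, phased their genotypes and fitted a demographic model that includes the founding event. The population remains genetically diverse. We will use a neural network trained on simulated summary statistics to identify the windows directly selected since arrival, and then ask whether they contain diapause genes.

Because selected alleles may still be segregating, training will include partial hard and partial soft sweeps, ending at frequencies of 0.20 to 0.99. Each will have a centered class and a linked class, alongside the standard five. Training on fixed sweeps alone would send most centered partial hard sweeps to the linked categories, and few to soft, hiding our targets. The additions should retrieve the majority while barely affecting the original classes. Since support for this is mixed, we will compare five-class and nine-class confusion matrices on reserved simulations before scanning.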